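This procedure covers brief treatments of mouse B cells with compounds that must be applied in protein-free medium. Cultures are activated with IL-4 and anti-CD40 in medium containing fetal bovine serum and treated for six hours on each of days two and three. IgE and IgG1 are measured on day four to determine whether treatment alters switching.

1. Add 100 ng/mL corticosterone or dexamethasone, alongside the stimuli, during both treatments. Serum glucocorticoids support IgE switching, and the stimuli alone will not prevent a drop. Either steroid replaces that support without protein.
2. Supplement vehicle wells equally, so that only the compound differs.
3. Wash and restore serum after each treatment, because continued extra steroid can raise IgE above baseline.
4. Compare vehicle IgE with a continuous-serum control and adjust the dose, which is only a starting point. Do not rely on IgG1, which stays nearly normal when IgE falls.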